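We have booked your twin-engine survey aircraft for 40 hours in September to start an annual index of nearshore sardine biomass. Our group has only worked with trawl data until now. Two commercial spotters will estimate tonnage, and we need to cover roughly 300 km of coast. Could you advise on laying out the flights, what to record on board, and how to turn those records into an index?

I would fly fixed strip transects parallel to shore, one just outside the surf and another one or two farther out, divided into coastal strata. At about 1,500 feet and 90 to 100 knots, each 300 km line takes under two hours. Allow four hours for practice, 28 for three or four replicates including transit, and eight for calibration and reflights. If sardine extend well offshore, use evenly spaced perpendicular lines with a random start instead.

Fly in winds below about 10 knots, with the sun behind the spotters. Have both search the same measured strip and estimate independently. Log the GPS track, altitude, time on effort, sea state, glare and water clarity. For each school, record position, species and both tonnages, and take a photograph through a polarizer, with the camera clock synchronized to GPS.

Check the strip width by plotting total schools and tonnage in equal distance bands from the track, and narrow it if they fall off, allowing for any real gradient from shore. Counts of sightings can mislead, because spotters may split loose patches nearby and lump distant ones.

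For each stratum, divide tonnage, averaged between spotters, by area searched and multiply by stratum area. Sum the strata, then use the mean of the replicates as your index and its standard error for precision. Treat it as relative biomass, because deep schools are invisible.

Arrange for a purse seiner to catch some estimated schools whole, to calibrate tonnage and check for anchovy. Your trawl samples can help with species composition too. Keep the same spotters each year, since a replacement can look like a biomass change.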